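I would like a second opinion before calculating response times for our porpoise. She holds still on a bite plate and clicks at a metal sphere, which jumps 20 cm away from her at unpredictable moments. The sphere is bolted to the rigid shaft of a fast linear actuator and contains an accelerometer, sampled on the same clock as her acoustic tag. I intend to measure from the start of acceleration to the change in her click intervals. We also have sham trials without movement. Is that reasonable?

Yes, use acceleration onset as time zero. That choice misleads when a target is pulled by a slack line, because the sensor registers tightening and rotation well before the echo changes. In those rigs, you would time the stimulus from the reversal in echo range. Your sphere is bolted to a rigid shaft, so it has no slack to lose and cannot swivel. With the porpoise stationary, range starts increasing as soon as the sphere accelerates.

Mark where acceleration first rises clearly above its resting noise, using one threshold throughout. Align the click sequences on that mark and calculate the proportion of interval changes that are positive in 50 ms bins, provided she clicks fast enough to fill them. Process the shams identically, using their scheduled movement times, to establish what chance looks like. Report the first bin after onset that exceeds that level.

Give the strength of the movement too, as gravity-free root-mean-square acceleration over the first 500 ms, since a gentler jump might produce a later response.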